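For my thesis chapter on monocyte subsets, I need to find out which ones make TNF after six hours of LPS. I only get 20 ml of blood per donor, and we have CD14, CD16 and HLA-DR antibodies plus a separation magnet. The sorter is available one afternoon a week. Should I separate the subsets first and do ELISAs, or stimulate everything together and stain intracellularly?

Sort first, then do ELISAs. Monocytes lose CD16 during LPS stimulation, so after six hours you can't reliably identify the subsets in a mixed culture.

1. Draw blood on the sorting morning and isolate PBMCs. Expect 20 to 40 million, yielding perhaps 30,000 to 100,000 of each minor subset after sorting.
2. Stain cold for CD14, CD16 and HLA-DR. Gate on monocyte scatter and HLA-DR to exclude most NK cells and neutrophils, then sort classical, intermediate and nonclassical cells into medium with serum. Check purity.
3. Plate equal numbers, about 10,000 cells in 150 µl per round-bottom well, with and without 100 ng/ml LPS, in duplicate where possible. Use low-endotoxin reagents.
4. Freeze supernatants at six hours, which will mean a late evening. Pilot one donor to check yields and ELISA dilutions, then aim for six or more.

If sorter access is too limiting, the magnet can give you CD16-positive and CD16-negative monocytes with suitable kits, but won't cleanly separate intermediate from nonclassical cells.

Intracellular staining is better if you need the percentage of cells making TNF. For that, stimulate the sorted subsets with brefeldin A present and stain with an anti-TNF antibody. Use separate wells from the ELISA, because brefeldin blocks secretion.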